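A reaction used to reveal molecules can also create their impostors. When splicing of the plant bZIP60 message is measured by PCR, unspliced template yields a small product of the spliced size, probably because a double hairpin is miscopied. The peak returns reliably, even where no splicing occurs.

Similarly, slightly acidic plant extracts convert the precursor arogenate into phenylalanine, inflating its measured level in arogenate-rich plants. Neither error averages away, because every replicate repeats the chemistry.

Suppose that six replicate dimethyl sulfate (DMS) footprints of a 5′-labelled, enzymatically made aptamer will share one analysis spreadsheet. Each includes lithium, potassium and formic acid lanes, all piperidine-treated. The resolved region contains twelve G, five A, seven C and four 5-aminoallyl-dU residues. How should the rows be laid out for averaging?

A fixed layout presumes that the reactions produce only familiar products, yet an atypical component may react as well, every time. Here aminoallyl-dU occupies the place of the hairpin or arogenate. With twelve DMS rows filled from the bottom, each of its bands would displace subsequent assignments one guanine toward the 3′ end, giving tight error bars on the wrong residues.

By a mechanism still unknown, aminoallyl-dU is cleaved in both reactions. Provide 21 ladder rows for A, G and aminoallyl-dU, and 16 DMS rows for G and aminoallyl-dU, in sequence order. Unlike the PCR artifact, these bands have positions of their own, so label them instead of subtracting them. Check each gel's band count, then average protection for the twelve guanines only.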